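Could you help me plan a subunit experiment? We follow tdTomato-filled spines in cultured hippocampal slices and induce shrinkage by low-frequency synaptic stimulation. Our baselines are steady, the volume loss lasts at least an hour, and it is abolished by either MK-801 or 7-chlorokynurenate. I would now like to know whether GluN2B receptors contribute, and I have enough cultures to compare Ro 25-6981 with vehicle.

Ro 25-6981 is the standard choice, and its weakness is that it reduces current while leaving agonist free to bind. That produces false negatives when binding alone drives shrinkage, as with bath NMDA in acute juvenile mouse slices. Such cases call for a glutamate-site competitor like conantokin-G.

Your shrinkage, however, disappears with either a pore blocker or a glycine-site antagonist. Both would spare a signal that needed only glutamate binding. Your response therefore points to ion flow, which Ro 25-6981 does reduce, so go ahead as planned.

1. Assign sister cultures to vehicle or a conventional selective dose, such as 1 µM Ro 25-6981, and preincubate them.
2. Maintain treatment through a 30-minute baseline, stimulation and another hour of imaging.
3. Normalize each spine's background-subtracted fluorescence to its baseline mean, correcting for overall brightness.
4. Compare treatments at 50–60 minutes, with donor animals as replicates.

Reduced shrinkage would support a GluN2B contribution. If nothing changes, confirm that the drug reduced NMDA receptor current, and remember that the remaining current may be sufficient.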